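Dear student,

Calipers are supposed to tell a researcher how much tumor a mouse carries. In the cheek, though, a small growth is buried in muscle, and the instrument reports both together. Careful repeats leave the exaggeration intact, as with any measurement that takes in its target's surroundings. Keep that in mind for your catalysis project.

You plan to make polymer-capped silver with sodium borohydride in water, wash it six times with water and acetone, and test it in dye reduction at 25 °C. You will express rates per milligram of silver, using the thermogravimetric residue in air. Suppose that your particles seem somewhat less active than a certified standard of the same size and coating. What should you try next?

Your rate is divided by an aggregate mass, and any inert material included in it will make the active part look poorer. Sodium borate from the synthesis may be padding your silver as muscle pads the tumor. Each wash can dissolve it, only for acetone to return it to the pellet. It can be roughly a fifth of the crystalline material, though the evidence is too thin to use that as a correction. You might abandon a perfectly good catalyst.

Borate remains after heating, so even your flattest plateau only caps the possible silver content. Before changing the synthesis, digest weighed powder in nitric acid, determine silver by atomic absorption, and recalculate the rates. For a salt-free comparison, ultrafilter with water alone and assay again before retesting.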